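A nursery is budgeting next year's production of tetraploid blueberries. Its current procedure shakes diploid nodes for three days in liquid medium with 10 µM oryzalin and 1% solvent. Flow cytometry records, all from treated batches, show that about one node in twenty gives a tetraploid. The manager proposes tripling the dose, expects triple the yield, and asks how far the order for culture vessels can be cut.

**1. What must be known before the order is reduced?**

The nursery must know how much of its yield comes from oryzalin. Nodes shaken with solvent alone can give tetraploid and mixoploid shoots. That rate is poorly documented, but could account for the entire 5%. The records therefore establish no drug effect to multiply, and dose responses need not be proportional anyway.

**2. Which pilot would supply the missing information?**

Run several concentrations beside a zero-dose group for each genotype, keeping solvent, shaking, duration and subculturing constant. Use equal groups that leave about 60 survivors apiece. Determine ploidy identically in every group, using one shoot per survivor, and record deaths. Estimate each dose's effect as its tetraploid yield minus the zero-dose yield, with a confidence interval and Fisher's exact test.

**3. How should the budget then be calculated?**

Choose the dose that most exceeds its control. Divide the number of tetraploids wanted by that dose's total yield per starting node, and order vessels for that many nodes. Total yield applies here because stable tetraploids are useful whatever their origin.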